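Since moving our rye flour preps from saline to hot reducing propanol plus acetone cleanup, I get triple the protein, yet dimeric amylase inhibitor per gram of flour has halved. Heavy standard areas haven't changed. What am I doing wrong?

You're probably losing inhibitor in the new prep, even if you're doing it correctly. Hot reducing propanol pulls out secalins, which explains the extra protein, but dimeric inhibitors are salt-soluble and may extract less well, stay in the acetone supernatant or get trapped in a poorly dissolving pellet. Steady heavy areas argue against suppression, but peptide standards don't track extraction or digestion.

Unless you also need secalins, I'd return to saline or use 50 mM ammonium bicarbonate. The loss can occur in wheat, but varies between labs and may differ in rye, so run one flour through both preps in triplicate.

Check trypsin too, because tripling the protein with unchanged enzyme could leave digestion incomplete. Use 1:25 to 1:50 after dissolving in 8 M urea, reducing, alkylating and diluting below 1 M.

To locate the loss, split one propanol extract, precipitating half and simply drying the rest. Higher recovery after drying implicates the acetone step. If both are low, re-extract the flour residue with saline to find what was left.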